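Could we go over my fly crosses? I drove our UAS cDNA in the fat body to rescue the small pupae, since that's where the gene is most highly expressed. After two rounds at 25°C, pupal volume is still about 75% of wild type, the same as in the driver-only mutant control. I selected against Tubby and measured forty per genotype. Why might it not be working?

Most likely the fat body isn't where the gene is needed, or isn't the only place. High expression is a weak guide to site of action, and pupal size also depends on the prothoracic gland, insulin-producing cells and gut.

The next possibility is that the cDNA isn't making functional protein, so check its sequence and isoform. Also retrace the cross: non-Tubby only tells you that the Tb-marked balancer is absent, so a driver or UAS over CyO could be missing from half your pupae. PCR on ten individuals will settle that, and a GFP balancer prevents it.

Next round, drive the cDNA in the mutant with da-GAL4, alongside a second fat body driver such as Cg-GAL4 or r4-GAL4. This matters especially if you used Lsp2-GAL4, which starts only in the third instar. Include driver-only and UAS-only controls, keep 30 to 40 larvae per vial, and compare within sex.

If only ubiquitous expression rescues, try phm-GAL4, elav-GAL4 and a gut driver. If the new fat body driver works, the problem was timing or strength. If ubiquitous expression kills, repeat at 18°C. If nothing rescues, test a genomic construct and put your allele over a deficiency, since the small size could come from a second mutation.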